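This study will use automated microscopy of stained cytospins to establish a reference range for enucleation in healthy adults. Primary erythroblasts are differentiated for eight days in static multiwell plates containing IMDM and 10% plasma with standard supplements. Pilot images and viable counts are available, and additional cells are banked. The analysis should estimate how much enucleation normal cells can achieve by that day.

Imaged enucleation rates arise from cells and medium together. IMDM can roughly halve day 8 enucleation despite added plasma, and imaging more donors cannot reveal this. We will therefore split at least three donors' cells between IMDM and human plasma-like medium (HPLM), matching density and feeding. Both will contain 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. We will compare viable count × enucleated fraction ÷ cells seeded. HPLM should raise both counts and enucleation, although evidence remains limited. Every reference range will name its medium and day.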